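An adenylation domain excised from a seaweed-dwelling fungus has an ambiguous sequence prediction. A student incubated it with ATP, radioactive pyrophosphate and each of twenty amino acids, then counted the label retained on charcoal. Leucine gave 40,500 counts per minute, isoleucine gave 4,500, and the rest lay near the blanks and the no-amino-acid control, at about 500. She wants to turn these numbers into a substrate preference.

The calculation follows from the route the label takes.

The enzyme first converts amino acid and ATP into an aminoacyl adenylate, releasing pyrophosphate. When that step runs backwards, it draws on the radioactive pyrophosphate in solution and makes radioactive ATP. Charcoal retains the ATP while free pyrophosphate washes away. Counts above background therefore require both directions of the reaction.

It follows that a domain with a negligible back reaction could be blank across the panel despite activating its substrate. That pattern would call for hydroxylamine trapping, which reports adenylate formation alone. Here, however, leucine gives about eighty times the background. The back reaction is plainly operating, and the ordinary analysis applies without trapping.

Background adds to every tube, so subtract it. Absolute counts depend on how much enzyme and label were used, so scale within this domain:

Relative activity = 100 × net counts / highest net counts.

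Leucine has 40,000 net counts and scores 100. Isoleucine scores 100 × 4,000 / 40,000 = 10. She should provisionally assign leucine, treating these endpoints as a ranking rather than a ratio of catalytic efficiencies.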